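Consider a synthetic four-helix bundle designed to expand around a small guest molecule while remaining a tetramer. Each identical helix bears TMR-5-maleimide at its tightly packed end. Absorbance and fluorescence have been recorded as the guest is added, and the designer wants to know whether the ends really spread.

Stacking requires both contact and alignment. Expansion reduces contact but can free short-tethered dyes to align, so 520 nm dimer absorbance may move either way. This explanation remains unproven, so calibrate the band with known states.

Energy transfer between identical dyes needs no stacking, and its rate scales as (R0/R)^6, with R0 near 44 Å. Transfer depolarizes emission, so increasing the separation R raises anisotropy.

Therefore, subtract anisotropy at 0.5 dye per helix from that at 0.05. A shrinking difference indicates spreading, provided sparse anisotropy and both lifetimes stay constant.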